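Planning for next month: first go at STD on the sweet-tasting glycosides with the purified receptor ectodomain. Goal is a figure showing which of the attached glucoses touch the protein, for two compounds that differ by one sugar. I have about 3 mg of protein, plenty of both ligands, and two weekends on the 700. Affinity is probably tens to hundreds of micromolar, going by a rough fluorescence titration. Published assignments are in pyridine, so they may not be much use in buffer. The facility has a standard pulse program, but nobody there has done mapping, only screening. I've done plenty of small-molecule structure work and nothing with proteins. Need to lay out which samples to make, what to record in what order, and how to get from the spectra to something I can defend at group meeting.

I'd use the first weekend for assignments and a pilot, and the second for STD buildup curves. Your affinity range suits STD, and glucose overlap will be the main difficulty.

1. Use one buffer throughout, such as 20 mM phosphate and 100–150 mM NaCl in D2O, near the protein's preferred pH. Exchange by spin desalting to remove glycerol and Tris.
2. Assign each ligand at 2–5 mM, solubility permitting, using COSY, TOCSY, HSQC, HMBC and ROESY, beforehand on another instrument if possible. Choose a temperature that moves HDO clear of the anomerics, and keep it throughout.
3. Prepare each ligand at 1 mM with 10–20 µM protein, plus both ligands alone and protein alone. In 3 mm tubes, 180 µL uses at most 0.22 mg of a 60 kDa protein, leaving plenty for repeats.
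4. Pilot with 2 s saturation, 50 ms Gaussian pulses, and interleaved irradiation at −1 and 40 ppm. Ligand-only samples should give no STD. If yours is weak, add scans or protein before the second weekend.
5. Before choosing reporters, overlay each mixture's off-resonance spectrum, without a relaxation filter, on the free ligand's. Exchange can broaden a contacting glucose until its STD vanishes. If particular peaks broaden only with protein, try more ligand excess to sharpen them.
6. On the second weekend, record 0.5, 1, 1.5, 2, 3 and 5 s saturation in shuffled order, with a constant recycle time of about 7 s. With 256 scans each on and off resonance, a curve takes about six hours. Duplicate both with fresh samples.
7. Add a known same-site competitor, if available, to test specificity.
8. Subtract protein background and calculate STD = (Ioff − Ion)/Ioff. Fit STD(t) = STDmax(1 − exp(−kt)), then normalize the initial slopes, STDmax × k, to each ligand's strongest proton. This reduces T1 bias.

Color the structures by relative slope, give duplicate ranges, and gray out protons that overlap or are broad without protein. If severe selective broadening persists, skip that compound's percentages: mark the broadened protons as probably involved, and separately mark those with clear STD. Use the anomerics as your main reporters, with STD-TOCSY as the fallback for overlap. Compare patterns between compounds, since absolute STD also depends on kinetics, and describe sharp glucoses with weak STD as farther from the protein rather than uninvolved.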